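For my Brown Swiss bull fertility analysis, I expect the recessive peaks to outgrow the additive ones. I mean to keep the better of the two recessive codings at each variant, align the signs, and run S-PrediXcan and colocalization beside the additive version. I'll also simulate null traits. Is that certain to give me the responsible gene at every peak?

It isn't, though it is the right first attempt. Here, recessive input does yield genes at loci that additive coding misses, even with dosage models. Still, one strong peak may give me none and another several, and colocalization cannot separate tightly linked variants. My simulations must preserve relatedness and repeat the choice between codings. If they show inflation, I'll use empirical thresholds. If they are clean, they back my P values without proving causation. I'll proceed, and follow up the extra colocalizing genes that pass as candidates.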